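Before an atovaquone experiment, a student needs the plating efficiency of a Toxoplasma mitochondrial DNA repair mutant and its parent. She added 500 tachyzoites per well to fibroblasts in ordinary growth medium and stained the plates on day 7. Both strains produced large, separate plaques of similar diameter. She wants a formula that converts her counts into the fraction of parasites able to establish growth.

Let N parasites be plated, let f be the fraction that establish growth, and let d be the fraction of those whose plaques are visible at fixation. The expected count is P = N × f × d.

Under atovaquone, surviving repair mutants can grow so slowly that d is near zero on day 7, which calls for longer incubation. These wells contain no drug, and both strains formed large plaques, so d is approximately one. Therefore f = P / N. She should use her day-7 counts and report 100 × P / 500 percent.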